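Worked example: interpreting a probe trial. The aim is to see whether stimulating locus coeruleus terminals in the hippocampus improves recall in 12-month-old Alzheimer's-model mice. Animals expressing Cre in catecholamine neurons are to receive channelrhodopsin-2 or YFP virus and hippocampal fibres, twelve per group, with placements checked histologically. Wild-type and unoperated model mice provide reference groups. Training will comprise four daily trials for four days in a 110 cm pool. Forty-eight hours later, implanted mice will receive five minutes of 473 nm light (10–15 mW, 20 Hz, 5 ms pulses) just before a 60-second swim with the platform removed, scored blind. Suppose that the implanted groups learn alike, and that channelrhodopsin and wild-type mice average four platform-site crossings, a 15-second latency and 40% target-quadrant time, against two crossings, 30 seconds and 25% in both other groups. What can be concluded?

Let's ask what separates the implanted groups besides recall. Noradrenaline can increase arousal, so stimulated mice might swim faster. If we doubled their speed, we could get twice the crossings and half the latency with no better memory. But doubling is a lot for a mouse already swimming to escape, and a faster aimless swimmer still spends about 25% of its time in each quadrant. We see 40%, a spatial preference that speed cannot supply. The tracks will let us confirm speed directly.

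Could light or heating be responsible? Both implanted groups receive the same surgery and illumination, averaging only 1–1.5 mW at a 10% duty cycle. That should cancel, and the YFP mice indeed match the unoperated ones. The implanted groups also learned alike and received light only afterwards, so better acquisition is an unlikely explanation.

We can conclude that stimulating these hippocampal terminals just before testing improves retrieval of the 48-hour spatial memory in this model, from chance to about wild-type performance. That implies some memory was stored but poorly accessible. We have not shown a lasting benefit, or whether noradrenaline or co-released dopamine is responsible.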